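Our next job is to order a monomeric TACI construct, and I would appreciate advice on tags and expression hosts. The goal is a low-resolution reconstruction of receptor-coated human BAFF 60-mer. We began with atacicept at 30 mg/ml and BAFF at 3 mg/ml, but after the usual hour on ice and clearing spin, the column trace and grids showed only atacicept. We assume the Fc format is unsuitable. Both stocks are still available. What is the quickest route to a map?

Hold the order, because your existing proteins may already make the particles you need. BAFF 60-mer coated with atacicept comes out of solution almost entirely on ice, and it probably stayed behind in your centrifuge tube. That deposit resembles a permanently crosslinked mass, but it dissolves at room temperature.

Make a fresh mixture at the same concentrations in 20 mM HEPES pH 8.2, 130 mM NaCl, and verify that a chilled drop clears on warming. If so, ice the rest for an hour, spin briefly at 4°C and take up the pellet in room-temperature buffer. Retain the supernatant until you know it lacks BAFF.

From then on, nothing should be cold, including the centrifuge, sizing column, running buffer and collected fractions. Confirm both proteins in the early peak by SDS-PAGE, then stain at about 20 µg/ml with 2% uranyl formate.

Recovery has not been quantified and imaging experience is limited, so screen against bare BAFF before booking a long collection. Monomeric TACI remains a fallback, alongside dilution or extra receptor, if warming fails.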